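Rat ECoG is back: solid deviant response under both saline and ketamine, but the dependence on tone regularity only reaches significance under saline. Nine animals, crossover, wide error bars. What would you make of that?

I'd conclude that the deviant response survives ketamine, and that you don't yet know whether its dependence on regularity changes. Significance under saline but not ketamine doesn't establish a difference between them, and with nine animals, identical effects can easily land on either side of the threshold.

Test the interaction directly. For each rat and session, calculate the deviant-minus-standard response in the regular condition minus that in the irregular one, using the same window and electrodes. Then compare ketamine with saline using a paired t-test or an exact sign-flip test. Plot all nine pairs and report the mean difference with its 95% confidence interval.

That plot and the trial counts should help separate three possibilities:

- The estimates are too imprecise to distinguish, which is my bet. The interval will cover both no change and a substantial reduction. Nine animals give 80% power only for a paired effect of about 1.1 standard deviations.
- Ketamine really weakens sensitivity to regularity. Most rats should shift towards zero, with an interval excluding no change. Check whether the overall deviant response shrinks proportionally, which would suggest a general loss of gain.
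- Ketamine makes the measurement noisier. You would see a similar mean with more spread, perhaps from movement, fewer usable trials or shifted latencies. Subsample saline to matching trial counts and see whether its effect becomes equally uncertain.

Also check session order and when each block ran after injection. Ketamine's effects change over tens of minutes following a bolus, so a fixed block order can confound regularity with drug level.

If the interaction is inconclusive, you could write: "Deviant responses were present under both treatments. Modulation by regularity was detected under saline, but the data did not establish whether ketamine altered it." To settle it, size a new cohort around the smallest reduction that would matter, since the effect estimated from nine rats is an unreliable guide.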